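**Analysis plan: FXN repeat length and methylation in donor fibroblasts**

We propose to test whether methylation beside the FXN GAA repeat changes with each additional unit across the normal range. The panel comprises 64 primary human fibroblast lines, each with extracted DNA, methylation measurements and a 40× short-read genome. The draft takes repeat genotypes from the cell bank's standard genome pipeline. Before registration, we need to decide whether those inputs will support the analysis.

**Assessment.** The draft needs a different source of lengths. At this locus, ExpansionHunter and HipSTR calls can differ from long-read amplicon results in most carriers of longer normal alleles, and HipSTR often drops the longer allele. Lines at the top of our range could thus be placed near the bottom.

**Measurement.** Every line will undergo long-range PCR regardless of its banked genotype. Products will be checked on a gel, purified and sequenced by nanopore to about 3,000 repeat-spanning reads, a workable target rather than a proven minimum. The basecalling model will be fixed in advance. TRGT calls will be reviewed against individual reads, with priority given to gel or haplotype conflicts.

**Validation.** Because coverage cannot eliminate systematic miscounting, a subset spanning the length range will undergo calibrated fragment analysis. Until then, counts will be neither reported as exact nor used to grade the bank's pipeline.

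**Decision.** The methylation model will use amplicon lengths for all 64 lines, with short reads contributing SNP haplotypes only.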